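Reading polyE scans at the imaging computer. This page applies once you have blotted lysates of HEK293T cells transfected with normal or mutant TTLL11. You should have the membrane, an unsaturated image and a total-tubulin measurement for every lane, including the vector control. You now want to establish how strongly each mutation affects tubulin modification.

The bands form because TTLL11 glutamylates both tubulin and an unknown protein migrating between α and β. Mutants that bind microtubules poorly still modify that protein.

1. Mark both tubulins with subunit antibodies, because choosing the band immediately beneath α can make defective mutants appear active.
2. Measure β polyE over total tubulin, excluding the intervening band, which vector subtraction cannot cancel.
3. Subtract the vector ratio and divide by the similarly corrected wild-type ratio, at matched expression.
4. Check that binding-defective I594W loses β signal but retains the intervening band, since the supporting evidence is only qualitative.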